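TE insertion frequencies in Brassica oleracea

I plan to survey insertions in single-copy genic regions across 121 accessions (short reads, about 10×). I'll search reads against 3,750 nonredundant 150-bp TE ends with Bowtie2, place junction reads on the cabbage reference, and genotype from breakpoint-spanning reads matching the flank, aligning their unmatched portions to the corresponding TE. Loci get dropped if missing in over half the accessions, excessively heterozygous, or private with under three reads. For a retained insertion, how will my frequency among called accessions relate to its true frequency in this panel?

Misalignment of repetitive reads could distort frequencies if the TE sequence determined where they were placed. Here, the single-copy flank fixes the location, and the remainder only has to distinguish TE from empty site, so confusing related TE copies rarely changes a call. At about 10×, most accessions should have several informative reads. Those without any become missing, largely regardless of genotype, and the heterozygosity filter removes most hidden duplications.

Your frequency among called accessions should therefore closely match the true panel frequency, typically within a few percentage points, with more scatter at loci near the missing-data cutoff.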